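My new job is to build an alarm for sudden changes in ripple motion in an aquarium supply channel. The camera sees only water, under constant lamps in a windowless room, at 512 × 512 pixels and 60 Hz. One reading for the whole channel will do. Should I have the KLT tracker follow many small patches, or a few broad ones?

Changing daylight is the obvious source of false alarms, but this room has none. More relevant is that I'd be matching pieces of a pattern that repeats in space and alters from moment to moment. The less of it each piece contains, the more easily it can probably be confused with another, particularly if the search ranges widely.

A small patch here may hold only a ripple or two. If it lands on a different ripple, I get a velocity spike, which is just what the alarm is meant to detect. Even the default 31-pixel window can jump like this on water, so I could be calling people out to a perfectly steady channel.

I'll take the broad patches, since I don't need the fine detail that they blur. I'll begin at 129 × 129 pixels with a single pyramid level. The forward-backward tolerance will be about 8 pixels, because a quarter-pixel rule could leave the alarm with almost no tracks. I don't know how large the benefit will be, so I'll check steady footage for isolated spikes, then change the flow deliberately. I'll add a pyramid level only if that real motion outruns the tracker.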